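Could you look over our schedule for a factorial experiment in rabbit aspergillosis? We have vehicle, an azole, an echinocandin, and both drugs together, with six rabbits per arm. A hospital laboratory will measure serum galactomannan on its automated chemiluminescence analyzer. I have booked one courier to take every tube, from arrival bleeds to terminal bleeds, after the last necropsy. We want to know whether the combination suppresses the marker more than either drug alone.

Book earlier couriers. Uninfected rabbits can have persistently high galactomannan, and a couple in your combination arm could hide a benefit. After necropsy, you can neither replace them nor reliably subtract their background.

Get results during acclimatization, before surgery, using a prespecified cutoff checked against uninfected rabbits on that analyzer. Rebleed positives and replace persistent ones. Retest within a day before inoculation, and hold randomization until the hospital reports. Later tubes can travel together.

Nobody knows well how common this is, so let your first results determine how many spares you order.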